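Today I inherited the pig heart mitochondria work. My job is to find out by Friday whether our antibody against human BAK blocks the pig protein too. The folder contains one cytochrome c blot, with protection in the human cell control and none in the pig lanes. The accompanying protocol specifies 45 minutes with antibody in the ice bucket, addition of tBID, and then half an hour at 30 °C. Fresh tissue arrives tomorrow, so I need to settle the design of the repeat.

I must give the antibody time at 30 °C before adding tBID. Pig BAK might bind slowly on ice, and once activation releases cytochrome c, binding is too late. The human lanes cannot exclude that. I will start both species at 0.1 mg/mL for 30 minutes, warm and iced in parallel, including warmed controls without tBID, with and without antibody. Rescue is uncertain, given the thin precedent, so I will check whether a native gel shift tracks protection. Until then, the old blot is inconclusive.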